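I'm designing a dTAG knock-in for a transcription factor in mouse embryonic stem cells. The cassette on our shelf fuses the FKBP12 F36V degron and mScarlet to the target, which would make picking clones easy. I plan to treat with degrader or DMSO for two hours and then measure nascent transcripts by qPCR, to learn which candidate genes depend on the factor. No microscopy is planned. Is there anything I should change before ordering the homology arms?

Take out the mScarlet and fuse only a linker, the FKBP degron and HA. A fluorescent fusion can partly disable the factor. Genes that need its full activity would then already be turned down in DMSO, and the degrader might lower them no further. You would miss those targets, while less demanding genes still responded and made the line look sound.

You can get clones without a glowing target. Enrich with a separately expressed drug marker or sort on transient fluorescent Cas9, then clone and genotype for tagging of both alleles. Confirm depletion with an HA immunoblot time course.

How much any tag harms your factor is hard to predict, so run the parent and tagged cells with and without degrader in at least three biological replicates. For each gene, let P be the untreated parent's signal, V the tagged line's in DMSO and I its signal with degrader. Look for 1 − V/P near zero and no parental response, then report 1 − I/V. If V is already low, relocate the tag or use an independent perturbation.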